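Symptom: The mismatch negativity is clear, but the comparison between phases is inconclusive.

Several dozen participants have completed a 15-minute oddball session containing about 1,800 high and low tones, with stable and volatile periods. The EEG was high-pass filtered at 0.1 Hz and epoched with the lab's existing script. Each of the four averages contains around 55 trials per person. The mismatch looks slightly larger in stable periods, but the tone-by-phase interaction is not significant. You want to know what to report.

Likely cause: The script may admit tones only after five identical predecessors. That leaves enough trials for the overall mismatch, but the interaction is smaller and has roughly double the measurement error. A strong main effect therefore cannot vouch for this null result.

Remedy: Inspect the labelling code. If it requires five, relabel every phase so that any pitch change following two or more identical tones is a deviant. Use each run's third tone as the standard, and recount the cells. At an 85:15 ratio, expect nearly twice the trials and almost 30% less measurement error. Retest, including central channels at and just before 200 ms. Raising the filter cutoff can also reduce noise, but it risks distorting the waveform.

Verification: Put both estimates and their confidence intervals side by side. Similar sizes, with a wider interval under five, point to low power. Match preceding run lengths between phases to check for a repetition effect. These checks matter because the evidence for two is narrow. Report the relabelling as post hoc, and prespecify it next time.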